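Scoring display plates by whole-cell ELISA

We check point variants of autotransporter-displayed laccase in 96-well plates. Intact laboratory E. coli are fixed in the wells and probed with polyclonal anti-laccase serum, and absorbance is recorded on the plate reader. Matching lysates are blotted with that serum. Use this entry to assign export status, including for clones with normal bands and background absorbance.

1. Log background wells as "not detected by this antibody". Like microscopy, this ELISA needs epitopes accessible on folded, fixed protein. One substitution can apparently hide them on an exported, working passenger without affecting denatured blots. Evidence is scant, so check each clone.
2. Shave unfixed cells, starting with 20 µg/mL proteinase K, 10^9 cells/mL and 37°C. Time digestion to remove wild-type passenger but retain a protease-sensitive periplasmic control. Stop and blot beside untreated cells. Band loss reveals exposure regardless of hidden epitopes.
3. Probe intact cells for triple FLAG inserted near the passenger's C terminus, away from the mutation, to obtain an independent signal. Verify expression and include tagged wild-type, untagged and export-defective controls in the same strain.
4. For shedding constructs, blot filtered, precipitated medium, because correct cleavage and release without lysis support export.
5. Score exposure, preferably shown twice, as export, and conflicts as unresolved. Score an expressed clone defective only when every test is negative and permeabilization allows digestion, which excludes a protease-resistant fold.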